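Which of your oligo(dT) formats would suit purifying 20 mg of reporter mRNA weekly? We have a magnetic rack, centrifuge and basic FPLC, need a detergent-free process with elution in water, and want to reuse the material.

An oligo(dT) column on your FPLC is the best fit. I can't speak for a particular supplier's range, but these are the usual formats:

1. A monolith, such as CIMmultus Oligo dT, is my first choice for speed and reuse. Plan on about 2 mg/mL until you've measured capacity, so an 8 mL unit covers your week in two runs.

2. Packed resin, such as POROS Oligo (dT)25, is better if you want flexible sizing, and 10 to 15 mL should handle one batch. It also works in centrifuge columns.

3. Magnetic beads suit small trials, but 20 mg is usually expensive and awkward on a rack.

Load in 10 mM Tris, 0.5 M NaCl and 1 mM EDTA at pH 7.4, wash with the same buffer and then with 50 to 100 mM NaCl, and elute in three to five column volumes of RNase-free water. No detergent is needed. Keep the first flow-through in case you've overloaded, and desalt the eluate if residual salt matters.

Clean with 0.1 M NaOH within the supplier's limits, neutralise thoroughly and store in 20% ethanol. Tens of cycles are realistic. If the FPLC also handles bacterial lysates, clean its flow path with 0.5 M NaOH before attaching the column.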